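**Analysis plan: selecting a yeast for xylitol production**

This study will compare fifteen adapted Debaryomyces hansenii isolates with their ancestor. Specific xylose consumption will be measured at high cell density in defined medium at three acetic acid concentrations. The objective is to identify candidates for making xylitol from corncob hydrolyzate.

All strains will be assayed after both glucose and xylose preculture. Rates will be averaged over acid levels and ranked against the ancestor separately for each inoculum type. In comparable dense assays of adapted Scheffersomyces stipitis, the winners change with preculture sugar, so relying on one can lose roughly half of the improved strains. Whether D. hansenii behaves likewise is unsettled, and we will compare the two orders to check. Isolates leading either ranking will advance, and volumetric and specific xylitol production in corncob hydrolyzate will determine the final choice.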